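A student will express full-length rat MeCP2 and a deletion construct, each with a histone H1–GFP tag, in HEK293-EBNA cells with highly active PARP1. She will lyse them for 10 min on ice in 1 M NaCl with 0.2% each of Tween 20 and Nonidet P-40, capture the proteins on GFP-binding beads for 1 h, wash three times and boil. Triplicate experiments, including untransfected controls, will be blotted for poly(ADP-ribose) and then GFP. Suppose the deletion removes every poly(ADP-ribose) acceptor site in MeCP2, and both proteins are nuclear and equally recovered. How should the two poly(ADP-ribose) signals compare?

I start with what the antibody sees, which is poly(ADP-ribose) anywhere on the captured protein. It cannot tell whether the polymer sits on MeCP2 or on the tag, so I need to ask what would remain if MeCP2 carried none.

GFP itself is a poor acceptor and does not worry me much. But this tag also contains histone H1, one of the classic substrates of PARP1. Both fusions are nuclear, H1 will bring them to chromatin, and PARP1 is highly active. Deleting every acceptor in MeCP2 leaves all the H1 acceptors in place. For the deletion lane to be blank, H1 would have to go almost unmodified under conditions that strongly favor its modification. Its signal could easily rival or exceed that of MeCP2.

Could associated proteins or noncovalently bound polymer also contribute? I expect 1 M NaCl and washing to remove most partners, including PARP1, and boiling in SDS to separate most of what remains. That makes them a lesser concern. None of these steps removes polymer covalently attached to H1, however. The untransfected control will look reassuringly clean because it has no fusion to capture, and the GFP blot will only confirm equal recovery.

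So I expect both proteins to give a clear poly(ADP-ribose) signal, each at or smearing above its own molecular weight. The deletion may be weaker by whatever MeCP2 normally contributes, but the two could look similar if H1 dominates. Residual signal would not mean that she had missed acceptor sites in MeCP2. I would have her remake both constructs with GFP alone as the tag, include GFP-only and H1–GFP-only controls, and add PARP and PARG inhibitors at lysis to preserve the cellular modification. Then the full-length protein should be positive and the deletion close to the GFP-only background.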